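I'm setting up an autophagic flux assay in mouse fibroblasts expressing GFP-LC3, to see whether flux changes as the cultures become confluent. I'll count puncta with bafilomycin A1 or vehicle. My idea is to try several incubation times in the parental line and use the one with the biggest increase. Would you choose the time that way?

Include an autophagy-null fibroblast line carrying the same reporter, because parental cells cannot show whether the entire increase requires autophagy. In Dictyostelium expressing GFP-Atg8, the two hours of 1 μM concanamycin B needed to clearly block flux also mildly alters puncta in autophagosome-deficient atg1 knockouts. Neither that effect nor the amoeba's 1.5-hour compromise is established for bafilomycin or fibroblasts.

Run your times in both lines, with drug and vehicle, in independent repeats. Compare the drug-induced changes. Wherever the null barely responds relative to the parent, go ahead and choose by parental accumulation.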